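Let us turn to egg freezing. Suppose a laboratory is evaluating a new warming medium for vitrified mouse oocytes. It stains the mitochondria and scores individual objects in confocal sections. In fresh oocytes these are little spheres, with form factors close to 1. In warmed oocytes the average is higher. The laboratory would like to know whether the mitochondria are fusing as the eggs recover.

Work out the score yourselves, using perimeter squared divided by 4π times area. One circle gives 1. Now draw two equal circles touching, like a mitochondrion about to divide. You have doubled both perimeter and area, so you get 2. Division has raised the score! Two neighbors blurred together can do likewise, and confocal optics may hide the gap.

So inspect the high scorers for buds and clusters, but base your conclusion on size. Fix fresh and warmed oocytes from several mice for electron microscopy, matching the timing of the fluorescence images. Measure the greatest distance across each profile, starting with 100–150 per group. Because the knife cuts at arbitrary angles, compare the entire distributions as well as each animal's mean.

If profiles lengthen and you see continuous tubules, you have support for elongation. If they shrink, say "consistent with fragmentation." There is little direct evidence on how often budding explains such a rise, and you would have to film living oocytes to watch it happen. The score alone tells you only that roundness was lost.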